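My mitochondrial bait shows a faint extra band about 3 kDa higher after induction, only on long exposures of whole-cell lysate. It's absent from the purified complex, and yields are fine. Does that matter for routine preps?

No, carry on with your preps. A faint band about 3 kDa larger is most likely the precursor with its targeting presequence still attached, which is common when induced expression briefly outruns import. Since it is absent from the purified complex and your yields are fine, there is nothing to fix.

Keep a long exposure as a reference, and revisit it only if the upper band becomes a substantial fraction of the bait, appears in the eluate, or comes with slower growth or falling yields. In that case, try two- to fivefold less inducer or a shorter induction. Lower expression is also sensible if you later use these cells to study import or mitochondrial stress.

Should you need to identify the band for a figure, induce with and without about 10 µM CCCP for four to six hours. A precursor should usually increase relative to the mature form when import is blocked.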